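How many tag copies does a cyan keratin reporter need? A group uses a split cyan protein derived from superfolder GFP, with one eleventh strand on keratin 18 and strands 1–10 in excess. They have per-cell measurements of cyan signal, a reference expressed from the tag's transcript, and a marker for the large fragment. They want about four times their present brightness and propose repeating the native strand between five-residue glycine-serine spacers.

Suppose a cell contains P tagged molecules with n strands each. If a fraction f(n) of strands forms fluorescent barrels of brightness q, the signal is P × n × f(n) × q.

The reference scales with P, so the median signal-to-reference ratio in marker-positive cells, B(n), is proportional to n × f(n). Assuming q is unchanged, the gain is:

B(n)/B(1) = n × f(n)/f(1).

Repetition therefore fails when f falls nearly as fast as n rises. That appears to happen with native mNeonGreen3A strands, which probably self-associate and need trimming and screening as arrays.

This cyan protein derives from superfolder GFP, whose native repeats complement well. No redesign is needed, and the proposed construction is right.

For such arrays, expect each doubling to add roughly two thirds to the signal. Four copies should then give a little under threefold and eight about fivefold, so the target calls for eight.

Build eight native copies with the planned spacers and keep the partner in excess. Measure B(8)/B(1), and make the routine checks of emission spectrum and aggregation in highly expressing cells.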